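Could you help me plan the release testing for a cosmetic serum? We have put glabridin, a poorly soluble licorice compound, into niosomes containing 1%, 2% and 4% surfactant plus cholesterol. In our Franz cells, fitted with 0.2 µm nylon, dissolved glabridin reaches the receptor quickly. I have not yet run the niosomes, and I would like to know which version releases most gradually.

Run all three serums, above all the 4% one, on a second membrane as well, such as 0.2 µm PTFE. Vesicles may cling to a filter and imitate gradual release, which dissolved glabridin cannot reveal. A wide gap between solution and serum could therefore be the filter's doing.

Presoak the discs in receptor medium and confirm that they wet. Use about six cells per combination, including equally concentrated glabridin in the serum's solvent, and sample for eight hours. Plot cumulative release per area, corrected for withdrawn samples, against the square root of time. The straight portion's slope is the rate, and its horizontal intercept squared is the lag. Afterwards, cut up each disc, sonicate it in ethanol for 15 minutes and assay the extract.

Calculate each serum's nylon-to-PTFE rate ratio with a confidence interval. Ratios that shift beyond scatter, or a changed order, implicate a membrane. Drop one that combines slower release, longer lag and more retained glabridin. Experience with phospholipid vesicles may not carry over to niosomes, so assume no winner, and check the receptor for cholesterol in case vesicle material crosses.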